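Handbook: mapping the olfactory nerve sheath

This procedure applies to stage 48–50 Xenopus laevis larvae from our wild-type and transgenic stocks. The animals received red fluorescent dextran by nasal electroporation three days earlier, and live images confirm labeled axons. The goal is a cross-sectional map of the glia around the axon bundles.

Most people reach for sox10-GFP, but even antibody enhancement yields only a few unidentified round cells, chiefly superficial.

1. Fix for one hour and cut 300 µm horizontal slices for antibody access.
2. Apply anti-vimentin (1:250, two nights, 4°C), because it reveals the fusiform wrapping cells.
3. Counterstain nuclei to count them, expecting about 300 per nerve.
4. Reslice full-depth stacks to confirm wrapping around bundles, since an outer sleeve could be fibroblasts.
5. Compare both markers in a pilot batch, because findings elsewhere are mixed.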